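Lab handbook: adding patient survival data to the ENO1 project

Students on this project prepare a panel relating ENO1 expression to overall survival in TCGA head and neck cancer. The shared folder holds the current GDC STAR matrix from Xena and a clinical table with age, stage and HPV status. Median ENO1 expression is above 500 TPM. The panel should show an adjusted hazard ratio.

1. Note the gene's abundance, because it determines how much checking is needed. Around 1 TPM or less, read assignment can alter patient rankings and survival conclusions, which warrants comparing two quantifications in identical models. ENO1 is hundreds of times more abundant, so proceed with the matrix in the folder.
2. Keep one primary tumor per patient and join the clinical table. This excludes normal tissue and avoids counting anyone twice.
3. Use the supplied log2(TPM + 1) values. Taking another logarithm would distort the scale.
4. Among patients with complete data, calculate z = (x − mean)/SD. The effect will then be expressed per standard deviation.
5. Fit one Cox model with z, age, stage and HPV status. Keep expression continuous, since splitting it discards information.
6. Check proportional hazards, because the model assumes constant hazard ratios over time. Stratify on a categorical covariate that fails.
7. Put the estimate, 95% interval, patient and death counts, pipeline and release in the legend, so that others can reproduce the panel.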